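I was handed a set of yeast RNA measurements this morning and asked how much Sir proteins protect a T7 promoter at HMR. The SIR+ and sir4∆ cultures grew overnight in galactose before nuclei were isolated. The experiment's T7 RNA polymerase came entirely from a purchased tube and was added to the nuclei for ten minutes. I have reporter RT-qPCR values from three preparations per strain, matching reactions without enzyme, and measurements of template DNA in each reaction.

Does the overnight galactose matter? It would if these cells expressed the polymerase from a GAL promoter. The silent locus would then have faced the enzyme for generations, and leakage could make a strong initial block look feeble. I would be asking for fresh raffinose cultures and samples from the first few hours of induction.

But the only polymerase here was pipetted onto isolated nuclei. Exposure lasted ten minutes, whatever sugar the cells ate, so I can do the straightforward endpoint calculation.

I will divide each reporter value by the amount of template DNA, then subtract the corresponding no-enzyme value to remove RNA the nuclei made themselves. Fold protection is the corrected sir4∆ signal over the corrected SIR+ signal. I will show the spread among preparations, and give a lower bound if SIR+ cannot be told apart from background.

My write-up will describe this as protection in isolated nuclei during a ten-minute reaction. I will not call it blocked binding, since inhibition after binding would also reduce the RNA.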